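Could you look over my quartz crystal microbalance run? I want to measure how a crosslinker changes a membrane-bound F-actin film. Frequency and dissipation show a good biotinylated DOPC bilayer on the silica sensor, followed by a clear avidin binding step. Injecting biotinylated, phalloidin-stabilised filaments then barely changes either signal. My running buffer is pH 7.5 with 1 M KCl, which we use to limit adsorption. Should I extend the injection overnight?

Change the salt first. Capture on avidin is helped by attraction between the positive linker and negative actin. Your buffer screens it, so filaments can pass over the sensor without their biotins docking.

Equilibrate a fresh avidin-coated bilayer in 50 mM KCl and record a new baseline, because changing salt itself shifts the signals. Introduce 10–100 nM actin gently, allow ten minutes, and repeat until the response plateaus. Rinse with five to ten cell volumes of that buffer. If you must load at 1 M, substitute neutravidin. Native streptavidin also suits high salt, which weakens its repulsion of actin.

The instrument cannot tell biotin attachment from electrostatic adsorption, so run a second sensor with biotin-blocked linker. A large lasting actin response on blocked avidin is a reason to move to neutravidin. Also check that the film remains in your crosslinker buffer.

This advice comes from largely qualitative microscopy, so confirm it on your sensor, ideally by imaging fluorescent filaments. Frequency alone does not give a reliable mass for such a soft film.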